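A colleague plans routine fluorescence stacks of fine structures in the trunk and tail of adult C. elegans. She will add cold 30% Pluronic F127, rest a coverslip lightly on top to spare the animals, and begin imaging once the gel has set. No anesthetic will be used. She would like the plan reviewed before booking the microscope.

The lightly resting coverslip needs to change. Adults crawl through set F127 at roughly 100 µm per five seconds, blurring detail and misaligning slices. Even 40 µm spacers leave about a quarter of that motion. At 30 µm, the mid-body and tail move just 1–2 µm, though the nose stays mobile.

She may wonder why the tighter gap works. It is probably friction with the glass, although restricted bending or a touch response could be responsible. The recommendation is the same in each case.

For adults 60–80 µm wide, she should chill 30% w/v F127 containing 30 µm polystyrene beads to 4°C. It goes on the coverslip and around the worms, which sit in 10 µL of buffer. Within two minutes she should press evenly down to one bead layer, then allow setting at room temperature.

Because laboratories get different results, she should take short time-lapses with and without compression and compare movement per stack with her smallest feature. With those changes, I recommend booking the microscope and allowing about ten minutes per mount.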